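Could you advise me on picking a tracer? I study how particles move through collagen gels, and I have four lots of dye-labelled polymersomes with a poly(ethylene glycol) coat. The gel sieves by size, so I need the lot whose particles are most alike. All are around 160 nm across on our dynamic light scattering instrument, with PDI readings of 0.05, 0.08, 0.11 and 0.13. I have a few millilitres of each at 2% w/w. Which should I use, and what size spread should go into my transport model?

The natural first move is to take the 0.05 lot and enter its square root, 22%, as the spread. Please hold off on both. PDI is inferred from a small bend in an intensity-weighted correlation curve, so stray aggregates inflate it and small particles hardly register. Being under 0.1 does not make a lot narrow, and your 0.13 lot could be the best. The square root can be too high or too low, and rerunning the samples won't tell you which.

Here is what I would do.

1. Get transmission electron micrographs of all four lots. Look for a wide size range and for small spherical micelles, which could carry dye quickly through your gel. X-rays can miss them too.

2. Dilute to about 1% w/w for small-angle X-ray scattering. Ask for data below q ≈ π/R, with R the radius to the membrane's centre. For you, that means comfortably below 0.04 nm⁻¹. A run of fringes is encouraging, whereas washed-out minima suggest breadth. The dip near 2π/T comes from membrane thickness T, so don't count it.

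3. Fit a vesicle model, giving R and T their own Gaussian distributions. Hold the coat's radius of gyration at Rg = √(contour length × Kuhn length/6). Include instrumental smearing or discard affected points near the beamstop, or you will overestimate the spread. Nested or clumped vesicles need a different model.

4. Among lots containing only vesicles, choose the lowest σR/R, the radius standard deviation over its mean, and use that fitted distribution in your model. Think of 15% as reasonably tight and 30% as broad. Those benchmarks may not transfer to your polymer, so compare with your images.

5. Check 2(R + T/2 + 2Rg) against your z-average. A match supports the diameter without proving uniformity.

If you can't get beam time, measure several hundred vesicles per lot by cryogenic electron microscopy. Meanwhile, record the z-averages and PDIs and treat the choice as open.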